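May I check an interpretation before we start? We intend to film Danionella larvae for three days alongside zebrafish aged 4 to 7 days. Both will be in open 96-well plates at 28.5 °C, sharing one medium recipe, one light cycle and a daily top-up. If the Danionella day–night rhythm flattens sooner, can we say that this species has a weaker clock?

Not yet, because identical upkeep can impose a stress that two species bear unequally. Wherever evaporated water is replaced at intervals, dissolved salts creep upward and then fall abruptly, and each visit disturbs the animals.

If Danionella are the more sensitive, their daytime swimming could fade while their clock runs perfectly well. You would underestimate their rhythm and credit the difference to timekeeping. I don't know their sensitivity, and even in zebrafish, salt is only a suggested reason for the weaker behaviour reported with refilling.

Zebrafish of these ages are better recorded sealed, and show no evident harm despite the apparent shortage of oxygen. Try a small, closely watched Danionella pilot before assuming that they can be too. Fill the roughly 650 µL wells to the rim, dry the rims, press down optical qPCR film, and set thresholds for each species through it. Exclude wells with leaks or trapped bubbles, which can disrupt tracking. If the pilot larvae remain healthy and active, compare both species sealed, and see whether the early flattening persists.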